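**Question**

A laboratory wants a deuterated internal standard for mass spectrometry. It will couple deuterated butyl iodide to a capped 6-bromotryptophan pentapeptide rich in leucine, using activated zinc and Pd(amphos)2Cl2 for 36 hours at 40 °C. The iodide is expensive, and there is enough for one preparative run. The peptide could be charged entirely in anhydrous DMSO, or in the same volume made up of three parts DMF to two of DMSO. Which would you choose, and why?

**Model answer**

The solvent has two jobs: it must dissolve a reluctant substrate, and it must let the catalyst work. A liquid chosen for the first job alone need not be best for the second. Once enough substrate is dissolved, more of a strongly solvating liquid brings little benefit, and it may hinder a metal by binding to it.

The reluctant substrate here is the leucine-rich peptide. Such peptides can stall and lose bromine in neat DMF, probably because they dissolve poorly, so both options sensibly include DMSO. Pure DMSO should give product, but is likely to give less, with somewhat more debromination. Metal coordination is a possible explanation, though unproven. The laboratory would get less standard from its costly iodide and might assume that nothing better was available.

I would choose the mixture. The coupling tolerates DMSO, but performs best at about 3:1 to 3:2 DMF/DMSO. That range is an empirical starting point with narrow support, and cannot be deduced from solubility. Confirm that the peptide dissolves in 3:2 at the working concentration, and rehearse with ordinary butyl iodide, about five equivalents, in dry, degassed solvent. Commit the labelled reagent when LC-MS shows mostly product and under 10% debrominated peptide.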